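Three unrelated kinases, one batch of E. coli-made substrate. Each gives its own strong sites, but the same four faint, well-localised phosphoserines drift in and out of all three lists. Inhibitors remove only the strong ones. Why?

Those four sites were most likely on the substrate before you added any kinase. E. coli can phosphorylate recombinant proteins at low levels, which would explain why they ignore both kinase identity and inhibitors. They drift because peptides near the detection limit aren't selected for fragmentation in every run.

Not every preparation has this background, so check yours. Run untreated substrate and substrate plus ATP through the same workflow, in triplicate since one run can miss them, and compare extracted ion chromatograms rather than site lists. Similar intensities with and without kinase would confirm background. If they appear only after incubation with ATP, suspect a copurifying kinase and add a purification step. If they show up in a blank injection, it's carryover.

Usually you can just report them as background, crediting each kinase only with sites reproducibly above the ATP controls. If they interfere, treat the substrate with lambda phosphatase, then remove it before the kinase reaction.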